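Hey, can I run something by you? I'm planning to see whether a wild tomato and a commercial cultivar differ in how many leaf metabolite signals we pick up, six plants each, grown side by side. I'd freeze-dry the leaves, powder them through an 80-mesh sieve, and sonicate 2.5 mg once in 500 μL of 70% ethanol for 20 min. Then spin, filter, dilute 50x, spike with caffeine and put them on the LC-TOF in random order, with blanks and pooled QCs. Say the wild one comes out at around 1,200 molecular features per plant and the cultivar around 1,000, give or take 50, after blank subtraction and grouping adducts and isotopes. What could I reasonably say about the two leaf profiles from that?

A metabolite in these leaves remains exposed to enzymes until frozen, and drying only suspends that activity. If one genotype waited longer after picking, wound reactions could create extra signals within minutes. Prompt freezing and alternating the harvest order make a systematic 20% difference from this source unlikely.

Next, the molecule sits in a particle under about 0.18 mm across, surrounded by 200 μL of solvent per milligram. The ethanol suppresses most enzyme activity, and twenty minutes of sonication gives soluble compounds ample time to diffuse out. Could a single extraction leave some undetected? A second would mostly recover more of the same compounds, while waxes and wall-bound material would stay behind in both genotypes. Explaining 200 features would require markedly poorer recovery from the cultivar, which is unlikely with such fine powder and excess solvent.

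After fiftyfold dilution, the molecule counts only if it ionises and clears the detection threshold. A missing feature may therefore be scarce rather than absent.

Given stable QCs and caffeine response, the reasonable conclusion is that this wild tomato yields about 20% more detectable features than this cultivar at equal dry mass, well beyond the plant-to-plant scatter. Its profile is richer under this method, although the counts are not totals of identified metabolites. Comparing shared and genotype-specific features would show where the difference lies.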